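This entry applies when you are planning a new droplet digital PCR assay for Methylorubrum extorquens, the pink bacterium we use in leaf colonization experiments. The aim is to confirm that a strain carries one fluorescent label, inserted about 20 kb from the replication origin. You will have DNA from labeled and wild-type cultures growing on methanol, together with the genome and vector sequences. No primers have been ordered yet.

1. Pick a single-copy reference within about 10 kb of the label, outside the vector and its homology arms. In Treponema pallidum SS14, an origin-region single copy reads one-third to two-thirds high against distant tp0574, and a neighboring reference removes most of that. A similar bias here would mimic extra labels.
2. Digest between potential tandem copies, sparing the amplicons, so that each copy is counted separately.
3. Calculate λ = −ln(negative droplets/total droplets), which allows for multiply occupied droplets. At equal input, copy number is λ_label/λ_neighbor.
4. Measure the native insertion site against the neighbor in replicate, identically harvested wild type, because one copy need not read exactly 1. Investigate strains reproducibly above that range.
5. Test for backbone and sequence the locus, since a ratio cannot establish structure.

A new student asks, "Do we actually know what makes it read high?"

Not for certain. Half-finished chromosomes carrying extra origin DNA are the leading explanation in SS14, but the tp0574 assay might undercount. Whether Methylorubrum shows the excess is unsettled. Choosing a neighbor costs nothing extra at the design stage, so order those primers.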